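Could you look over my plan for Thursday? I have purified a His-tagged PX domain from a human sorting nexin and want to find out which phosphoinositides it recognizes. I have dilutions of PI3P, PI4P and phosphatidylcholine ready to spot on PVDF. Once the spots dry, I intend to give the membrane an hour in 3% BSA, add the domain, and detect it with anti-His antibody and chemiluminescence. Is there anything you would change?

The usual approach is to block first, but that can weaken or erase real binding, possibly because BSA covers the small lipid head groups before your domain arrives. Block and bind in one step instead. Make fresh 3% BSA in PBS with 0.1% Tween 20, mix in the domain at 1–5 µg/mL, and put the dried membrane straight in. Rock for 1.5 hours at room temperature, then wash and detect as planned. The supporting evidence is limited, so check duplicate strips in both orders, matching protein incubation time and exposure.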